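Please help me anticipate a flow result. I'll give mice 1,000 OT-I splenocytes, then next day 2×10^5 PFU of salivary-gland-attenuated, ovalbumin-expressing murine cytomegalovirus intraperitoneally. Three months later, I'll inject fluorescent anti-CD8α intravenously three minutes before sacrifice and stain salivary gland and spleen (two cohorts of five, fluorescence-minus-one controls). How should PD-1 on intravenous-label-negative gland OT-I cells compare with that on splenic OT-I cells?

Let's picture the two populations at three months. In spleen, we mostly have circulating memory and inflationary effector-like cells, which encounter antigen intermittently and generally carry little PD-1. In the gland, excluding the intravenous label leaves mostly resident cells, typically CD69-positive and often CD103-positive. These commonly maintain PD-1 as part of their tissue programme.

Could our model distort that contrast? Attenuation reduces gland replication, which would matter if PD-1 required abundant ongoing local antigen. However, activated CD8 cells can settle in the gland and acquire a resident phenotype without local infection. OT-I cells offer only one high-affinity receptor, but transferring so few keeps precursor numbers near the natural range, and we compare the same clone within each mouse. These features could change the size of the difference and limit extrapolation to natural infection, but are unlikely to reverse it.

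So we expect higher PD-1 on label-negative gland OT-I cells than on splenic OT-I cells, in both median fluorescence and the fraction above each tissue's fluorescence-minus-one gate. The gland should show a moderate upward shift, with spleen largely low or negative. That pattern fits tissue residence and would not by itself demonstrate exhaustion.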